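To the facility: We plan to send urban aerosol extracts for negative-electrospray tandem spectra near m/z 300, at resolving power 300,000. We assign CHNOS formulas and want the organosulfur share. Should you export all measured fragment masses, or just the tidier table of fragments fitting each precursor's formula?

Reply: Your share treats each position on the mass axis as one composition. Anything landing together on a single axis gets counted together, much as a folded single DNA strand can run alongside multistranded forms on a gel and be mistaken for them.

Your peaks will be 1 mDa wide. In terrestrial organic matter, symmetrical CHOS peaks appear to conceal ions containing P, Cl or F. For aerosols that is only a suspicion, but it would inflate your share, and the tidy table would delete the evidence.

Take the full export. Recalibrate on CO₂ and H₂O losses, then match precursor-minus-product differences within ±0.2 mDa against reference losses that include those three elements. Where contradictory losses recur more often than decoys, flag the peak and reassign it with the extra elements before filtering.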